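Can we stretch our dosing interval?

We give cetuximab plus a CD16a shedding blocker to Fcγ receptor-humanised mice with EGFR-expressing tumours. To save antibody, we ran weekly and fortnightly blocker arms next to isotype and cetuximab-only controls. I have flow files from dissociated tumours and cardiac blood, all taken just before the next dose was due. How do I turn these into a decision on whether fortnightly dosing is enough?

Best answer: Start with the blood files and check that NK cells have less CD16a with cetuximab alone than with isotype. Preventing that loss is what each schedule has to achieve. If there is no loss, this readout cannot settle your interval.

Use live CD45⁺CD3⁻NK1.1⁺ singlets, excluding myeloid cells and leaving CD16 out of the gating. Set positivity from your fluorescence-minus-one tube, then compute 100 × CD16a⁺ NK cells / all NK cells per mouse. Make sure your staining clone does not compete with the blocker, since competition could penalise weekly dosing.

Subtract the cetuximab-only mean from each schedule's mean. Go fortnightly if its rescue is convincingly above zero and close to the weekly rescue, within a margin based on pilot data.

Don't choose on the tumour files. NK cells and macrophages there can have lower CD16a under effective treatment, probably because more than shedding controls it, so an adequate schedule could look like a failure. Little is known about this pattern over time, so confirm your choice in a fresh cohort.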